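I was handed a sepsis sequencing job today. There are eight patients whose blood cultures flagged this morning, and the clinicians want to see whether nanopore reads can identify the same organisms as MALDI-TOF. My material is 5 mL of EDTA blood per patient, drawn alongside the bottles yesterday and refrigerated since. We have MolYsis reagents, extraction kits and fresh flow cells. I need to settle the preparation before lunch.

Most people would begin by removing the human DNA, and that is my instinct too. Is there any reason to hold back?

There would be if I were sampling the flagged broth. Bacteria have multiplied there until only about a third of the sequence is human. The best possible gain, 1/(1−h) for host fraction h, is then too small to justify risking a dirty extract and dead pores.

My tubes, however, went into the refrigerator and were never incubated. Nothing has enriched the bacteria, so leukocytes will supply nearly all the DNA. Even at h = 0.99, the ceiling on the gain is a hundredfold, and whole blood is usually more lopsided than that. Filtering reads afterwards would leave me almost nothing.

I will therefore deplete as usual. I will selectively lyse the blood cells, digest the released DNA, and then collect and extract the microbes, with a blank alongside. Yields will be tiny, so I will use a low-input PCR library. When comparing with MALDI-TOF, I must remember that a negative could simply reflect too few organisms.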